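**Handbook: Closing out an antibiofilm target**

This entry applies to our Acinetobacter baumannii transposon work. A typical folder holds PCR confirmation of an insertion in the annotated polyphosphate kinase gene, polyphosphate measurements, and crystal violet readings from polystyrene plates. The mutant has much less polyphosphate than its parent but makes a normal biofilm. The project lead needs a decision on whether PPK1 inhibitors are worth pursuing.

1. Search the genome by protein similarity, because this species has two PPK1s and a PPK2.
2. Identify the disrupted copy. Losing PPK1B lowers polyphosphate but spares biofilm, whereas losing PPK1A does the reverse.
3. Assay biofilm in each copy's mutant, even with normal polyphosphate, because bulk product cannot identify the controlling enzyme.
4. Complement any defect to confirm its cause.
5. Test combined mutants before rejecting the family, since copies can overlap.
6. Verify the pattern in our strain, because it rests on one strain and other labs' results are mixed.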